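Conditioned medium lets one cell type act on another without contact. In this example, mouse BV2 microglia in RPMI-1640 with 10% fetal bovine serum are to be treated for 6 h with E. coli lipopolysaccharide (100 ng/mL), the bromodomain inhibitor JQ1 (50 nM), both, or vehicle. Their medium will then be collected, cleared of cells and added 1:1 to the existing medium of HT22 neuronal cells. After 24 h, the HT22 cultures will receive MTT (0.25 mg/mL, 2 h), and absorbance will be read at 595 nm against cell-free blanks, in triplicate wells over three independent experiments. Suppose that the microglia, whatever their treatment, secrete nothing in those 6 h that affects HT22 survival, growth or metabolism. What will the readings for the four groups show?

Clearing the medium removes cells but leaves the added compounds, so the HT22 cultures receive up to 50 ng/mL lipopolysaccharide and 25 nM JQ1. Could that lipopolysaccharide harm them directly? HT22 cells respond weakly to it compared with microglia, and direct toxicity generally takes micrograms per millilitre, roughly twentyfold or more above this level. The JQ1 is likewise too dilute to slow growth much in 24 h. All groups receive the same proportion of RPMI and serum, only lightly depleted after 6 h.

With nothing active secreted, all four groups will give about the same blank-corrected absorbance, close to 100% of the vehicle value within ordinary experimental scatter.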